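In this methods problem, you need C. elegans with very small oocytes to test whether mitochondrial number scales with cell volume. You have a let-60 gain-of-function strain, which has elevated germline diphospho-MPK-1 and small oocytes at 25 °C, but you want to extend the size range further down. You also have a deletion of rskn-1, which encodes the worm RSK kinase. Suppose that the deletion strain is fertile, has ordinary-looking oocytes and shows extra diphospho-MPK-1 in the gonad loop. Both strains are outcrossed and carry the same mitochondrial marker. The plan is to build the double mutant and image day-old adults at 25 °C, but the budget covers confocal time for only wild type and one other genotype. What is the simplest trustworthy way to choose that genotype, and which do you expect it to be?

The tempting argument is that both mutations raise active MPK-1, so together they should make even smaller oocytes. But diphospho-MPK-1 tells us about the kinase, and we need its signal to reach whatever controls oocyte growth.

RSK sits downstream of ERK, where it can both carry the signal onward and feed back to dampen the pathway. Deleting rskn-1 could therefore raise diphospho-MPK-1 while removing part of its output. If RSKN-1 is mainly a brake, our double should have smaller oocytes. If it helps make them small, the double could have larger oocytes than let-60 alone, despite brighter staining.

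What does the deletion tell us? It already has extra active MPK-1 in the loop, where oocytes are growing, yet they look ordinary. The increase might be too weak or too brief to matter until we add activated Ras, so enhancement remains possible. Still, more signal without smaller cells is just what we would expect from losing an effector. Fertility shows only that RSKN-1 is dispensable for the essential MPK-1 functions.

Outcrossing makes background mutations an unlikely explanation, and the shared marker removes another difference between the strains. Neither settles the direction of the interaction, but we can see oocyte size on an ordinary microscope without spending any confocal time.

So we should build the double and compare it with let-60 alone by DIC, with wild type and the deletion alongside, all as day-old adults at 25 °C. We would estimate volume at matched oocyte positions in perhaps fifteen animals each, scoring blind. We should count only intact, cellularised oocytes with one nucleus, since a disordered germline could produce fragments that pass for tiny cells. The double gets the confocal slot only if its oocytes are clearly smaller.

I expect we will choose the let-60 single mutant, because the deletion will probably suppress its phenotype or leave it unchanged. I am only moderately confident, since the effector role is an inference.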